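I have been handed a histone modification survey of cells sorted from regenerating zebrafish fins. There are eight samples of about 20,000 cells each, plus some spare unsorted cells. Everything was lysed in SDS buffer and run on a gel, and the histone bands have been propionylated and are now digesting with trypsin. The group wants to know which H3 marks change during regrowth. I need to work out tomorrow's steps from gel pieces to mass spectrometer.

The new peptide N-termini still need labeling with phenyl isocyanate (PIC). My reflex is to use the in-solution recipe, 3 µl of 1% for an hour, but these peptides are coming out of a gel, and that would leave an appreciable share unlabeled. With each peptide divided between two peaks, I could lose the rare marks. I cannot count on extra time alone to rescue it, so I need a 5% stock as well as 90 minutes.

1. I will extract with 50% and then 100% acetonitrile, leaving out formic acid because it impairs labeling.
2. I will concentrate below 3 µl, make up to 9 µl with water, and add 1 µl of 1 M triethylammonium bicarbonate for pH 8.5.
3. Since PIC is toxic to inhale, I will work in the hood, freshly mixing 5 µl with 95 µl of acetonitrile.
4. Each sample gets 3 µl, giving about 105 mM, followed by 90 minutes at 37 °C.
5. I will add 8 µl of 1% trifluoroacetic acid, dilute the acetonitrile, and desalt.
6. The products are more hydrophobic, so my first gradient will be 10–45% B over 50 minutes, with B being 80% acetonitrile and 0.1% formic acid.

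These conditions rest on one laboratory's optimization, so the spare cells go first. I will search with N-terminal PIC (+119.0371 Da) as variable, because making it fixed would hide failures. For several abundant peptides, I will calculate labeled area over labeled plus unlabeled area. That is only a comparative index, as the forms ionize differently. If much remains unlabeled, I will check pH and reagent freshness before varying dose and time separately.

I should also warn the group that 20,000 cells should yield many common marks, but full coverage of the H3K27/K36 peptide takes roughly 100,000.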